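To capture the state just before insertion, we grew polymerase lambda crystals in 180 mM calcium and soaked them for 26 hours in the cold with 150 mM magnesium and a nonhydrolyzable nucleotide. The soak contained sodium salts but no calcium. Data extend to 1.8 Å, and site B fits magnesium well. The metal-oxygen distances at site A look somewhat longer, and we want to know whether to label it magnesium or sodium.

Begin by modeling site A as 0.7 calcium and 0.3 magnesium. The reason follows from what the crystal has contained and how it scatters.

First, write down the cations in every solution, including the growth drop and cryoprotectant. Each is a candidate, and calcium can keep roughly three-quarters of site A through a day-long magnesium soak. Site B may receive its new metal with the nucleotide, so its complete exchange does not settle site A. Even product from a reactive nucleotide would show only that catalysis had happened sometime before freezing.

Second, the density averages many unit cells, each holding at most one ion here. The alternative occupancies must therefore total no more than one. Because occupancy trades off against B-factor, hold the metal B-factors close to those of their ligands and confirm convergence from different starting ratios. Give site B, and any reactant/product fractions, independent parameters.

Third, scattering follows electron count. Calcium ions have 18 electrons, and magnesium and sodium ions both have 10. A filled site with calcium fraction x thus has 10 + 8x. At x = 0.75, either light ion leaves six electrons unexplained, producing positive difference density or an abnormally low B-factor. Refining calcium alone to occupancy p gives 18p ≈ 10 + 8x, hence x ≈ (18p − 10)/8. This vanishes near p = 0.56.

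Fourth, distances are averaged too, so loosen their restraints and measure them. Magnesium gives about 2.1 Å, both sodium and calcium give 2.3-2.5 Å, and mixtures fall between. Your longer bonds cannot establish sodium.

Fifth, calcium scatters anomalously much more strongly than either light ion, especially at long wavelengths. Calculate that map if you can, trusting a blank site only when sulfur or phosphorus shows up.

Quote approximate occupancies. The initial ratio comes from just one crystal form, so accept a light ion if these checks reveal no extra scattering.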